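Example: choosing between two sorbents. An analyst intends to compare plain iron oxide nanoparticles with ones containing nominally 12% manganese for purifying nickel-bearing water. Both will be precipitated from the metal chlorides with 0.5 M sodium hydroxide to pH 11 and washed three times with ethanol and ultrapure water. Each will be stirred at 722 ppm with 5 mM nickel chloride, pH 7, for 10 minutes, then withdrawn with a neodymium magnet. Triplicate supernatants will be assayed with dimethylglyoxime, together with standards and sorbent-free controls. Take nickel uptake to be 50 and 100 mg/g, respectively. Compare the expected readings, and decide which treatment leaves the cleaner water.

Let's put everything in the same units. Nickel at 5 mM is about 293 mg/L, and 722 ppm of sorbent is 0.722 g/L. At 50 mg/g, the plain particles remove 36 mg/L, and at 100 mg/g, the manganese particles remove 72 mg/L. Neither runs short of nickel, and the gap between them is 36 mg/L.

Now we should ask whether the particles put anything back, because a nickel assay would not tell us about dissolved iron or manganese. Ferric oxide is extremely insoluble at pH 7. Manganese is more mobile, and some could leave the surface, but at 12% by mass we have only about 87 mg/L in the whole dose. Roughly 40% of that would have to dissolve to cancel the advantage in total dissolved metal. For washed particles spending ten minutes in neutral water with no added reductant or chelator, that is implausible. A release of a few percent would give a few mg/L, which would matter for finished drinking water but would not reverse this ranking.

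We might also wonder whether nickel hydroxide precipitates and passes for uptake. At this concentration, appreciable precipitation over ten minutes generally needs a pH nearer 8. The washes remove leftover alkali, and the sorbent-free controls reveal losses from the solution alone, so at pH 7 this should contribute little.

We therefore expect about 293 mg/L (5.00 mM) in the controls, 257 mg/L (4.38 mM) after plain iron oxide, and 221 mg/L (3.77 mM) after the manganese particles. Diluted equally into the assay's linear range, the treated samples should give about 88% and 75% of the control absorbance. The manganese-containing sorbent leaves the cleaner water, removing about 25% of the nickel against 12%, although both waters remain heavily contaminated at this dose.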